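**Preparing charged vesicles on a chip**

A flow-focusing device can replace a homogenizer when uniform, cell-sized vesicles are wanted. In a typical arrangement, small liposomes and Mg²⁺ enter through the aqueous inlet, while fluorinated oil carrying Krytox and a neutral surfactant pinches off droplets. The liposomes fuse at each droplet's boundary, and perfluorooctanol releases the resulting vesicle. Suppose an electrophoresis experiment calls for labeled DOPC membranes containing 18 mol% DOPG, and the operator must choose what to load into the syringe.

Lipids do not all pass through droplet fusion and release with equal efficiency. In homogenized emulsions, DOPC and rhodamine-PE carry through about one third as well as DOPG. At those retentions, an 18% feed would produce roughly 40% DOPG and a more negative surface. A chip exposes lipids to the same oil and release chemistry, so uniform size is no assurance of correct composition. The factor is not established for larger droplets and must be measured on the device.

Fix the flow rates and confirm efficient fusion. Analyze the feed and released vesicles by LC-MS with internal standards, and calculate:

rᵢ = (product/feed signal for lipid i)/(product/feed signal for DOPG)

For desired fractions tᵢ, load xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Retentions of one third would call for about 7% DOPG, making 5%, 7% and 10% sensible trial feeds. Check the yield and composition of each product, since retention may depend on the feed itself. Zeta potential offers only an indirect check. Recalibrate whenever the droplet size, surfactant or lipids change.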